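Does a drug's whole effect belong to its advertised target? Consider arteries given lipase inhibitors to prolong a lipid's relaxing action. At concentrations usual in cell work, the inhibitors reportedly cause relaxation on their own. The reason is unknown, but the lipid may get the credit.

Now consider honey treated with catalase to destroy its peroxide. The lost antibacterial activity is put down to peroxide, although catalase can also weaken the honey's methylglyoxal, possibly by binding it. The chemistry differs, but in each case two effects are entered under one name.

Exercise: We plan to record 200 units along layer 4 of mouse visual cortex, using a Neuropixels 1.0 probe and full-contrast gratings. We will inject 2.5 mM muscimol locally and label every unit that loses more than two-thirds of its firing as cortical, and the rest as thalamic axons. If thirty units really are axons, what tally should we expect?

Solution: The rule defines a source by what a blocker removes. Such rules overstate the target's share whenever another contributor is weakened too. Muscimol corresponds to catalase, cortical neurons to peroxide, and axons to methylglyoxal. We may therefore find far fewer than thirty axons and conclude that the probe seldom detects them.

The size of the effect has to be measured. Axonal firing can fall about 80%, well past our cutoff, while local firing falls about 98%. Lost feedback or presynaptic receptors might be responsible. Laboratories do not all agree, so test it in your own recordings.

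Replace the cutoff with a search for units that retain some firing among nearly silent neighbours. Average up to 50,000 spikes per unit, and require a second peak longer than 1 ms covering more than 10 channels. Call units with both signs putative axons, and confirm that thalamic tetrodotoxin (100 nL, 100 µM) silences them.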